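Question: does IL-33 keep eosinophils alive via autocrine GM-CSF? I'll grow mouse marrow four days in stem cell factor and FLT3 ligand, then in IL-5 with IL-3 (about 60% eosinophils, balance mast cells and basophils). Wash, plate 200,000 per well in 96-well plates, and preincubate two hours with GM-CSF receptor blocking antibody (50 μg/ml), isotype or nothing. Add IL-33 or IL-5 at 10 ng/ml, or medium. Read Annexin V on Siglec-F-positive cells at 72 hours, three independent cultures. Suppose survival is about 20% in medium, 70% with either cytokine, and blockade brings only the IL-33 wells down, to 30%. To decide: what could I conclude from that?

The obvious reading is that IL-33 makes eosinophils secrete GM-CSF, which keeps them alive. Blockade removes about 40 of the 50 points gained, and the unaffected IL-5 wells argue against antibody toxicity.

But who makes the GM-CSF? A trace of other cells might be negligible, but here they are about 40%, roughly 80,000 per well. Mast cells and basophils both carry the IL-33 receptor and can release GM-CSF in response, and they have 72 hours to condition the shared medium. Gating on Siglec-F identifies whose survival I measure, while receptor blockade stops GM-CSF from any source. Paracrine support would give exactly these numbers.

To separate the two, I need to omit IL-3 or sort to near purity, repeat the blockade, and measure GM-CSF from eosinophil and non-eosinophil fractions separately.

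As it stands, provided isotype has no effect, I could conclude that IL-33-driven eosinophil survival in this mixed culture depends largely on GM-CSF receptor signalling. I could not call it autocrine.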